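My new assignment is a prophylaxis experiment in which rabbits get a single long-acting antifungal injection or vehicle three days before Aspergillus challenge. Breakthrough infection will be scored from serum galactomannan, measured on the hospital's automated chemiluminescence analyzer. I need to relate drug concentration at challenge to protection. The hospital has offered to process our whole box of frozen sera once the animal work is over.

I need analyzer time before anyone is assigned or injected. Uninfected rabbits can have lasting high galactomannan, which I would score as breakthrough despite perfect protection. Subtraction cannot reliably rescue those curves, and by the end replacements would be impossible.

I will test during acclimatization, using a preset cutoff suited to this analyzer and checked in uninfected rabbits, and replace animals whose fresh sample is also positive. I will read repeat tests just before allocation and challenge. How often this happens is uncertain, so our first batch will tell me how many reserves to arrange.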